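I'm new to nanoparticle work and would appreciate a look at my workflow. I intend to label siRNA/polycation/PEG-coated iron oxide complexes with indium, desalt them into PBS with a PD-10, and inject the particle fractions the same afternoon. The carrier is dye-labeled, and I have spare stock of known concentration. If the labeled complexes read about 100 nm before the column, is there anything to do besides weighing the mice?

Yes. Expect the eluate to contain a micron-scale population as well as your small particles, making direct injection a risk to the lung capillaries.

1. Combine the particle fractions and run them through a sterile 0.22 µm filter. PVDF will do.
2. Dilute your spare stock into fluorescence standards and read the filtrate against them. A drop of around twentyfold over the entire workflow would be unsurprising.
3. Work out each volume as body mass times dose per kilogram, divided by the filtrate concentration.
4. Make sure your protocol allows that volume and, for radioactive batches, that it contains enough activity.

You may wonder whether this is guaranteed. For the PEG-coated platform on which it is known, using nonradioactive indium, you can rely on losing the large population and keeping a single one around 80 nm, with about 80% getting through the filter. I can't promise different lung uptake or unchanged silencing, as filtration's effects on those aren't established. Getting the size and dose right is reason enough, so put the filter and the assay into your afternoon's schedule.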